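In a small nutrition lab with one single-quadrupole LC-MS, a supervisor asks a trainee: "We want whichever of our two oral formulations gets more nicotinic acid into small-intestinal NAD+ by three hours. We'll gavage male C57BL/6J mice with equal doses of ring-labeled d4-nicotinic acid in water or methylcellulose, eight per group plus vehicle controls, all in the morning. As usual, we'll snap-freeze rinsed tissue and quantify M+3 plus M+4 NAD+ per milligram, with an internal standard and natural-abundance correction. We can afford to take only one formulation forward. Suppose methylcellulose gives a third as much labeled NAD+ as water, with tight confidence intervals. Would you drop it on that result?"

Let's follow the label first. Nicotinic acid enters NAD+ through the Preiss–Handler pathway with its ring intact, giving M+4. The deuterium at ring position four sits where hydride transfer occurs, so redox cycling can replace it with hydrogen and give M+3. If we counted only M+4, different rates of cycling could masquerade as different delivery. We count both, and the other three deuteriums stay put, so that concern goes away.

Next we ask whether a single quadrupole could manufacture the gap. The large unlabeled NAD+ pool contributes a natural isotope tail at these masses, but we correct for it, and the vehicle controls reveal any remaining background. The internal standard handles recovery and ion suppression. Rinsing removes luminal material, and leftover nicotinic acid would not be read as NAD+ anyway. Both groups are snap-frozen and dosed in the morning, leaving little room for degradation or time of day to create a threefold difference.

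Then we turn to the biology. Some label could pass through the liver and return as nicotinamide before entering intestinal NAD+. That would matter if we were claiming direct uptake from the lumen, but it still came from our dose and reached the pool we care about. Methylcellulose might also slow delivery and catch up at six hours. However, our stated criterion is three hours, so a delay is a legitimate way to lose. Nor are we being misled by different pool sizes, as we might be with percentage enrichment, because we measure the amount of labeled NAD+ per milligram.

With equal doses, eight mice per group and tight intervals around a threefold difference, there is little risk that we have ranked the formulations wrongly for this purpose. Yes, we drop methylcellulose and take the water formulation forward.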